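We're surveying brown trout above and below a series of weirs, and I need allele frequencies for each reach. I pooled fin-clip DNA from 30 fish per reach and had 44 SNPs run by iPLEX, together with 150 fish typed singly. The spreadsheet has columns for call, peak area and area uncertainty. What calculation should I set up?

Use area minus uncertainty for every peak, in single fish and pools. Otherwise, stray area at absent alleles spreads homozygotes toward heterozygotes. Skip assays whose corrected sum is under roughly 3, floor negatives at zero, and take p = atan2(corrected B, corrected A)/(π/2), in radians. Support is thin, so check that plotted homozygotes contract while heterozygotes stay put.

Then convert pools by linear interpolation, treating each SNP's AA, AB and BB averages as 0, 0.5 and 1, and clamping outside them. BB can average near 0.75, so correcting only heterozygote imbalance could make a fixed reach appear variable.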